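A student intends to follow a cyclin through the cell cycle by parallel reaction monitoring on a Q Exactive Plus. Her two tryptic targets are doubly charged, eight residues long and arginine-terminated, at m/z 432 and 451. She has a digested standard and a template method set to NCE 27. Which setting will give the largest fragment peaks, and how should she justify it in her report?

Fragment peaks arise when collisions break precursors and the products reach the detector, so their areas depend on collision energy. For such peptides on this instrument, the maximum usually lies at a direct energy of 10-12. Converting NCE 27 gives about 21, and searching nearby misses it. The search must therefore begin at the minimum.

Her report can state which setting won and whether it was the instrument limit. Asserting that excess energy destroyed fragments, or blaming calibration, would overreach. She should start at 10, add 2 until signal falls, and adopt each peptide's best value.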